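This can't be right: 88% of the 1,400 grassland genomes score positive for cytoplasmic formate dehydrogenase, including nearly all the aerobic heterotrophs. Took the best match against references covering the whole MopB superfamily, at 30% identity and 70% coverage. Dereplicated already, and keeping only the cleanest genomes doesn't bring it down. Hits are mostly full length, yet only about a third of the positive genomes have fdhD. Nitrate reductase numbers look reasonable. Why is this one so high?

Most of the excess is probably NuoG (Nqo3), the large subunit of respiratory complex I. It belongs to the MopB superfamily, aligns with cytoplasmic formate dehydrogenases over much of its length, and occurs in most aerobes. It has no molybdenum cofactor and no need for fdhD. Its missing metal ligand barely affects alignment scores, so formate dehydrogenase can be its best match even with NuoG among the references.

Check whether your references include NuoG under its own label, then inspect the neighbours of about twenty hits from genomes lacking fdhD.

- If they sit between nuoF and nuoH in a long nuo operon, they are NuoG. Add diverse NuoG sequences as decoys, including some from Actinobacteria and Acidobacteria. Neighbours resembling nuoE and nuoF alone don't settle it, since real formate dehydrogenases have related subunits.
- If they lie elsewhere and resemble YdeP or other poorly characterised relatives, your formate dehydrogenase category is probably too broad. Give those clades their own labels and count them as unknown function.
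- If most match just one or two references, check those for misannotation, and relabel or replace them with characterised enzymes.

Then rerun, starting with a 10% bit score margin over the best decoy. KofamScan gives a quick second opinion, with NuoG under K00336. Simply raising the identity cutoff would also discard real, divergent enzymes. Gene callers often truncate selenocysteine proteins at the UGA codon, so recover those from the nucleotide sequences, preserving that position.

Align every candidate, whatever its score, with characterised enzymes and NuoG using MAFFT. Keep those with cysteine or selenocysteine at the metal ligand position (Sec140 in E. coli FdhF, beside a histidine and distinct from the iron-sulfur cysteines). Exclude well-aligned sequences lacking it, and mark fragments or ambiguous alignments unresolved. The ligand alone doesn't prove the substrate, so also build a tree that includes the decoys.

Recount genomes with and without unresolved candidates, and report the fraction of hits excluded. I'd expect the total to fall towards the roughly 30% of genomes that have both a hit and fdhD. Treat fdhD as supporting evidence only, since it can be missing from an assembly or serve another enzyme.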